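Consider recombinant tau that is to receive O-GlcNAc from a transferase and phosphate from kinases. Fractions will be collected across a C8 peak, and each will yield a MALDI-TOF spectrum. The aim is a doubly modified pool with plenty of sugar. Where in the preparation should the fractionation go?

Each molecule's added mass is 203 Da per sugar plus 80 Da per phosphate. Without phosphate, mass therefore reports sugar directly, and C8 fractions show enrichment. With phosphate, limited evidence shows none detectable, whether because separation fails or because masses overlap.

It follows that selection belongs before phosphorylation, despite the roughly 1.4-fold glycosylation gain from heavy prior phosphorylation. For full-length S262A tau, subsequent totals from near-saturating ERK2 or brain extract change little, though extract phosphorylates S404 less. So glycosylate, confirm enrichment, recycle poor fractions, phosphorylate, and check your sites.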